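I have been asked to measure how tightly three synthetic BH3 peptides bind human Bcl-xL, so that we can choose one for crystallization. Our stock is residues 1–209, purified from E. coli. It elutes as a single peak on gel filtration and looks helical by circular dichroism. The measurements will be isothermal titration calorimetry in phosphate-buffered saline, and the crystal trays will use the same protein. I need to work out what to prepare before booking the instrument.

This construct lacks the C-terminal membrane anchor, so does that matter here? It would if I were testing activity at a membrane. Anchorless Bcl-xL can be well folded yet fail to inhibit IP3R1 or Bax at concentrations where full-length protein works. For that job I would want residues 1–233, an intact mass confirming the tail, and a liposome activity test.

My cell will contain only protein, peptide and buffer. The BH3-binding groove lies within the soluble domain, and that domain is what we intend to crystallize. The stock suits the question, so I will use it.

I will put protein and peptides in closely matched buffer, measure their concentrations, and start with about 10 µM protein in the cell and 100 µM peptide in the syringe. Each peptide also gets a titration into buffer to measure dilution heat. After subtracting that, I will fit a one-site model and check that the stoichiometry is near one. If a transition is too steep to fit, I will use a displacement titration before ranking the peptides.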